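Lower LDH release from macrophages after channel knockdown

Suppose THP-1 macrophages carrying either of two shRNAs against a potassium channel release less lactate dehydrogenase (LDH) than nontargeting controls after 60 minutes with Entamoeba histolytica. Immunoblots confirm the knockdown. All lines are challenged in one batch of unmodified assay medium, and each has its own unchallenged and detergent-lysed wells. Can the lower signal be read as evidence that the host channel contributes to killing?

It can, once the routine checks are passed. Protection is harder to interpret when potassium efflux is tested by adding salt at around 50 mM. Under those conditions sodium and choline chloride also protect macrophages from amoebae, and potassium selectivity has to be judged from dose-response curves. Here every line sits in the same unmodified medium, and the manipulation is confined to the host. There is no salt effect to separate out, so the nontargeting line is the right reference.

Work through the data in this order.

1. Compare the detergent wells. Similar maximum signals indicate similar amounts of releasable LDH. If a knockdown line reads much lower, check its cell count and differentiation, and repeat with matched numbers so that the ratio of amoebae to macrophages is equal.
2. Compare the unchallenged wells. High spontaneous release means that a line is already unhealthy, and this should be corrected before its response is interpreted.
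3. Confirm that all readings fall within the linear range of the assay. Dilute and reassay any supernatants that exceed it.
4. Calculate the fraction killed for each line as (challenged − unchallenged) / (detergent − unchallenged).
5. Divide each knockdown value by the nontargeting value from the same plate, and multiply by 100 to obtain relative killing.
6. Combine independent differentiations, and give a confidence interval for each shRNA. Wells on one plate count as technical replicates.
7. Check that the two shRNAs agree. If only one protects despite similar knockdown, investigate an off-target effect, for example by restoring the channel with a resistant construct.

If the difference disappears on normalization, the raw signal was not evidence of protection. If both knockdown lines are healthy and still show reproducibly less killing, report that the host channel contributes to macrophage killing by the amoebae.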